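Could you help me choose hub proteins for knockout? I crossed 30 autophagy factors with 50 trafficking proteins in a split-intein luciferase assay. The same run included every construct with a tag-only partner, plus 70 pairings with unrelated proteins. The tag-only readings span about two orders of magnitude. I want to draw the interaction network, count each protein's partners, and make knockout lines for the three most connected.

The usual normalization divides pair signal, S, by the product of the tag-only readings, B × P, but background can grow much less than proportionally with that product. Division then turns poorly expressed proteins into false hubs.

Before drawing edges, check that your 70 unrelated pairings span the candidates' products, and fit log S = α + β·log(B × P) to them alone. Score every pair as log S − α − β·log(B × P). Draw edges where scores exceed the unrelated pairings' 95th percentile, then count partners, remembering that about one non-binding pair in twenty will pass.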